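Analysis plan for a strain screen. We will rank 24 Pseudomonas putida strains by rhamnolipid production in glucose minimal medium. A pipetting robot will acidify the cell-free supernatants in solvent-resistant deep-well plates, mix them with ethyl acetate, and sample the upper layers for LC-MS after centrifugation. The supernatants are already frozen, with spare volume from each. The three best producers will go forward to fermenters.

Extraction pH will be settled before ranking. Too much or too little acid promotes an interphase, a probably proteinaceous layer that appears to trap product between the liquids. Half the rhamnolipid can go missing while the water is almost fully depleted, so an unchecked ranking could reflect extraction losses.

1. We will extract triplicate aliquots of representative supernatants at pH 2, 3, 4 and 5, using one volume of solvent per five of sample. Overshoots will be corrected with NaOH before solvent is added.
2. After shaking and centrifugation, we will inspect boundaries and measure both phase volumes, using matching glass vials if necessary.
3. Concentration multiplied by volume will give the starting mass S, aqueous mass A and organic mass O.
4. We will report recovery, O/S, alongside removal, (S − A)/S. Their difference estimates trapping.
5. We will adopt the pH with the highest recovery and cleanest boundary.

We expect about pH 3, but supporting evidence is narrow, so we will verify recovery for each strain. Strains with poor recovery will get their own pH series before ranking.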